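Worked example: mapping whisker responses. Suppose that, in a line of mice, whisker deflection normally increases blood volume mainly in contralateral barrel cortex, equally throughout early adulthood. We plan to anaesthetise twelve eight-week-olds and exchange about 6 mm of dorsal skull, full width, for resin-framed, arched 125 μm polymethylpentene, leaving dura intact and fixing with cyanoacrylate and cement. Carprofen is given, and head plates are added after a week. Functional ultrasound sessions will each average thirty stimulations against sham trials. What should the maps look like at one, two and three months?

Let's start with what a conventional cranial window relies on. Glass is inert, bonds well and is stiff enough to sit against the dura and discourage regrowth. Polymethylpentene is also inert and passes ultrasound far better, but it is flexible and hard to glue. Could we lose the seal? Here the arch adds stiffness, while the resin frame and cement carry the load. We should check the film's rim before implanting, but leaks should cost us an occasional animal at most.

Next, we might worry that so large an opening keeps the cortex inflamed. To change our maps, that would have to disrupt neurovascular coupling for months. With intact dura, carprofen and nothing penetrating the brain, the reaction should largely settle before our first session at one month.

Could these young mice regrow bone or thicken the dura under the arch? Some growth from the margins is plausible, so we want barrel cortex well inside the opening. However, soft tissue that clouds an optical window barely affects ultrasound. We would need substantial bone over the barrel field to hide a response averaged across thirty trials, and modest attenuation mostly cancels when we calculate percentage change.

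So we expect essentially the same map at one, two and three months: a focal, stimulus-locked blood volume increase in contralateral barrel cortex, little ipsilaterally and nothing consistent in sham trials. A few windows may become noisier, but the location and relative amplitude should hold.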